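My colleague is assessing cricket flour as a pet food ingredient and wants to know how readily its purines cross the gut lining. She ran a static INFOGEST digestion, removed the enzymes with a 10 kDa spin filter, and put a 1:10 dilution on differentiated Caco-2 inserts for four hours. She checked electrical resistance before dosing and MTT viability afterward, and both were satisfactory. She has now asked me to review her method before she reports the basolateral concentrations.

The concentrations should not yet be reported as absorption, because nothing shows that the barrier survived exposure. Her filter seems reasonable for enzymes of roughly 24–57 kDa. Nevertheless, 10 kDa filtrates at 1:10 tend to lower transepithelial electrical resistance (TEER) sharply while leaving MTT normal. Some of her purines may simply have leaked between the cells.

The most valuable change is to switch to 3 kDa, which usually leaves the barrier intact at the same dilution. I recommend repeating the work as follows.

She should digest the flour and a water blank side by side. Both should be centrifuged at 4,500 × g for 10 minutes at 4°C, and their supernatants spun through 3 kDa membranes at 4,000 × g for 60 minutes at 4°C. Measuring purines on either side of this step will reveal any losses. The filtrates then go through a 0.22 µm filter and into storage at −80°C.

For the pilot, she should dilute them 1:10 in serum-free, phenol red-free DMEM and dose washed monolayers, alongside inserts given medium alone. TEER must be read immediately before and after each planned exposure period, since passing at one duration does not guarantee passing at another.

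Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

She can proceed when this figure and viability are each at least 80% of control. A failing blank implicates leftover digestive fluid, while a failure confined to the flour implicates something released from the crickets. Both require greater dilution. If her signal is weak, she should test 1:5 before relying on it, because foods differ in whether they pass.

The supporting evidence covers few foods, and other groups have had mixed outcomes. Her own pilot is therefore essential, particularly if the flour is very fatty.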